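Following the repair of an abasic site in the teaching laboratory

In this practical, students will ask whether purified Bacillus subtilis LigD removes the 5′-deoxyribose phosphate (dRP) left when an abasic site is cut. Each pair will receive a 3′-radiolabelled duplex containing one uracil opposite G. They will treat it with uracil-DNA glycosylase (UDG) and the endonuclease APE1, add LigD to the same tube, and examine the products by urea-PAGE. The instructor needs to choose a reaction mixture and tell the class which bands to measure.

UDG and APE1 leave a one-nucleotide gap beside the dRP, and LigD releases no detectable dRP there unless it can fill that gap. Lyase chemistry needs neither metal nor nucleotide, but omitting them would give the whole class a false negative. Mn²⁺ alone does not help.

Have students incubate 0.53 nM DNA with 57 nM LigD, 0.64 mM MnCl₂ and 10 µM CTP for 30 minutes at 30°C. Although dCTP also works, CTP gives more release and favours sealing. Before electrophoresis, stabilise the remaining dRP with 100 mM fresh NaBH₄ on ice. Students should count both unsealed strands that have lost dRP and sealed strands, using a no-LigD lane to correct for uncut DNA of the same length as sealed product.

Is the practical sure to work? On the one gapped sequence where this behaviour is established, with UDG and APE1 present, you can expect roughly half to two-thirds release. That yield is not guaranteed for a different duplex. Prepare the class mixture with Mn²⁺ and CTP, and tell students to look for partial conversion.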